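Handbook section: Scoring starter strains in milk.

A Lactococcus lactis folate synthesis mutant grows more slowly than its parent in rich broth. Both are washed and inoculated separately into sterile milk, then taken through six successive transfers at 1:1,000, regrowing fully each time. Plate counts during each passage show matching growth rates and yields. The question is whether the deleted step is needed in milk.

1. Count the generations, because vitamin retained from broth can conceal a requirement when an assay covers only a few doublings. Here, 6 × log2(1,000) gives about 60.
2. Accept the existing inocula. Any initial folate was diluted to insignificance long before the last passage, so a folate-limited preculture would add nothing.
3. Compare the strains as usual, using log2(final count/initial count) over matched intervals, since this adjusts for starting numbers.
4. Report the step as dispensable in this milk, because normal growth persisted. Whether milk supplies folate or bypasses the need is a separate question.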